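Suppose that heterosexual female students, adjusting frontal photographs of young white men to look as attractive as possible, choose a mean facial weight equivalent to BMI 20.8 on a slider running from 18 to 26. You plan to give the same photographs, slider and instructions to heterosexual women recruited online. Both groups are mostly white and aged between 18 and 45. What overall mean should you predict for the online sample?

Predict about 20.8 again. An earlier mean can mislead when the image format changes, since women set such faces about 1.4 BMI units heavier as 3D models, seen from the front and in half profile, than as frontal photographs. That move would call for measuring the difference in raters who use both formats. Here the photographs, range and question are all retained. Only recruitment changes, and similar student and online groups differ by something like 0.1 units. Use the student mean as your prediction without adjustment.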